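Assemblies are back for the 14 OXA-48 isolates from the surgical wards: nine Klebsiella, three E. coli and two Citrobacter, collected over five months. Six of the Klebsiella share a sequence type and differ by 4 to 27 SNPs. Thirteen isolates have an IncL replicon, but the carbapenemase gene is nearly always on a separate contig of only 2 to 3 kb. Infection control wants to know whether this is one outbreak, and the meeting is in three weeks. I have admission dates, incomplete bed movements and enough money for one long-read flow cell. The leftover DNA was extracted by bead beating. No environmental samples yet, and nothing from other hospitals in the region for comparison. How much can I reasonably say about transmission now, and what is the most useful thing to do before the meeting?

You can report a probable Klebsiella cluster of six isolates, with possible wider plasmid spread. The closest pairs fit recent transmission, while 27 SNPs is borderline and needs epidemiological support.

You can't yet call all 14 one outbreak. The short contigs, probably broken at flanking insertion sequences, don't place the gene on IncL. OXA-48 IncL plasmids are also so conserved that separate introductions can look identical.

Completing the bed movements is the most useful job, with sequencing running alongside.

- This week, build a timeline of bays, theatres, procedures, previous hospital stays and negative screens. Flag positives within 48 hours of admission as possible imports.
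- Map existing reads to a pOXA-48 reference, including the replicon-negative isolate.
- Re-extract all 14 gently from fresh cultures, because bead beating shears DNA, and barcode them on one Nanopore flow cell, aiming for 40-fold coverage. Use leftover DNA only if time runs short and fragment sizes are adequate.
- Sample sink and shower drains, and ask your reference laboratory for regional comparisons.

A distinctive shared plasmid variant plus ward overlap would support plasmid spread, whereas the standard plasmid alone would leave it unresolved.

Tell infection control now to manage this as a suspected outbreak, with contact precautions and contact screening.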